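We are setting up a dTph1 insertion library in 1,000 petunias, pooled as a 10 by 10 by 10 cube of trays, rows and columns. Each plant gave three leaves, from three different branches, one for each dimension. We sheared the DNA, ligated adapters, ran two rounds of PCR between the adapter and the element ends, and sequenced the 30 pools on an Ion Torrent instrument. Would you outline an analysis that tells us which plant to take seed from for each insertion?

The usual approach demands two flanks around a target duplication and a respectable read count, but that mainly tests how easily a site amplifies. Your adapters and instrument do not change this. Small efficiency differences between junctions multiply at every cycle, so real insertions can differ by orders of magnitude, and one flank may never appear. Because each junction carries its efficiency into every pool, base your calls on recurrence across the three branches.

1. Confirm that element sequence follows the primer and that the genomic alignment starts close to the junction.
2. Give both orientations one coordinate. For the eight-base dTph1 duplication, move reverse-read starts seven bases left. Sum the flanks, and let either one suffice.
3. Keep reads with up to four equally good placements, take the best-supported locus for each insertion and mark ties.
4. Collapse positions within roughly three bases only when they occur in the same pools.
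5. Rescale each count by (mean pool total)/(total of its pool).
6. Estimate stray counts in unrelated pools and put the floor just above them, regardless of how abundant other insertions are.
7. Assign a site to a plant when it passes in exactly one tray, one row and one column. Do not insist on closely matched counts.
8. Regard sites in one dimension as probably somatic, and retest those in two, which could be large sectors or dropouts. Sites in every pool are ancestral. Sites in several pools of each dimension are shared and need individual genotyping.

Plot the dimensions against each other and expect correlation. Assignments should be evenly distributed. Pools crowded with single-dimension sites point to highly active plants, so examine their intersections carefully.

I cannot predict the size of the end bias in your protocol, so count the one-flank sites among your three-dimension calls. Then sow seed and check transmission, making sure to include some of those and some of your faintest calls.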